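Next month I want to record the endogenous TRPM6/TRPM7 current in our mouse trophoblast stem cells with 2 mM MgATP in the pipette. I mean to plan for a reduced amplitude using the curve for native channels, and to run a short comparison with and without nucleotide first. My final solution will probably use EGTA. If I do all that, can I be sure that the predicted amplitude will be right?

I should use the curve as a starting estimate, run the pilot, and size the experiment from my final solution. Inhibition itself is expected, since native TRPM6 only moves the IC50 from 1.5 to about 3.2 mM, unlike the full protection of heteromers overexpressed in HEK 293 cells.

The exact amplitude is not guaranteed. I get 70% from 1 / (1 + (2/3.2)^1.8), but that assumes complete block at saturation and applies to 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2.

So I will begin in that solution, interleaving 0 and 5 mM MgATP calculated in WebMaxC and reading +80 mV at 400 seconds. Around 30% remaining means the curve suits my cells. Around 10% would resemble cells without TRPM6, though it would not prove absence. Any large departure sends me to my own titration.

Switching to EGTA changes the chelator, so I will repeat the comparison there at 0 and 2 mM, and choose my cell numbers from those recordings.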